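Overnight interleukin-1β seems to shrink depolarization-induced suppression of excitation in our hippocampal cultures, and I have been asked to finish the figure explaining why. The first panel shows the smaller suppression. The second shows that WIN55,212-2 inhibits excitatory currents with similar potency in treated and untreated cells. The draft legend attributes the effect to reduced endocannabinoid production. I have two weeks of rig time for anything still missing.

I can't keep that legend yet. Unchanged WIN potency can conceal a severe CB1 deficit, likely because a strong agonist needs only a fraction of the receptors. The missing panels are curves for the natural ligand 2-AG, around 0.1–10 µM, and the partial agonist THC, around 0.01–1 µM. I'll record sister cultures at 0.1 Hz and plot 100 × (1 − drug amplitude/baseline amplitude). Should treatment weaken both responses, I'll write "reduced CB1 function." Should neither change, supply remains the suspect. Not every lab sees these agonists diverge, so I need to check here.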